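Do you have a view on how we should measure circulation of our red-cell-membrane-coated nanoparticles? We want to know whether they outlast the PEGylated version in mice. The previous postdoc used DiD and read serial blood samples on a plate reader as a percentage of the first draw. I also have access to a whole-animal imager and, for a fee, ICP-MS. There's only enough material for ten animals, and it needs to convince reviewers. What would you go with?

I'd use serial blood sampling in five mice per formulation, and pay for ICP-MS if both cores contain a suitable element, such as gold. Iron is difficult because of the blood background. For plain polymer cores, use the plate reader with a near-infrared dye covalently attached to the core. DiD can transfer to lipoproteins and cells at different rates from the two formulations, which reviewers may challenge.

1. Validate the assay before using any animals. Make a standard curve for each particle in whole blood, confirm you can quantify 1% of the expected starting concentration, and check label retention in serum at 37 °C over 48 hours.

2. Inject equal core doses in about 100 µl by tail vein, randomising mice matched for age and sex. Use the membrane donor strain if the coating is from mice, and save some of each injectate as a standard.

3. Collect 10 to 15 µl from the saphenous vein at 2 and 30 minutes and 2, 6, 24 and 48 hours. Use calibrated capillaries and assay whole blood, since spinning can remove particles from plasma.

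4. Report percentage of injected dose per ml. Normalising to the first draw hides anything cleared in the opening minutes, so keep that as a secondary plot for comparison with the old data.

5. Make area under the curve your primary endpoint, calculated per mouse and compared by Welch's t test on log values. Give the ratio, its confidence interval and half-lives. Five per group should reveal a twofold difference, but may miss a modest one.

6. At the end, perfuse and collect liver, spleen, lungs and kidneys. The imager is useful for these excised organs if your label is fluorescent, but live imaging won't give reliable blood concentrations.

If the batch is already DiD-labelled and can't be remade, it is defensible provided the serum test shows little transfer, with particles separated from lipoproteins before reading.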